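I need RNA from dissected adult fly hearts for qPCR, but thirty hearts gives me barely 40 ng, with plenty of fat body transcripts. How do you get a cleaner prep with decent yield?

Your yield is reasonable for such tiny tissue and enough for qPCR, so concentrate on purity.

1. Dissect in cold artificial hemolymph and aspirate fat with a fine pulled capillary while the heart is still attached. Adding 10 mM EGTA stops the beating.
2. Pull the tube free by the conical chamber, leaving the cuticle, and rinse it.
3. Transfer each heart straight into TRIzol, then homogenize.
4. Use a micro column with on-column DNase, eluting in 10 µl. Alternatively, precipitate with glycogen.
5. Reverse transcribe everything and use about 0.5 ng RNA equivalent per well, preamplifying only rare targets.

Some fat always remains, so track Yp1 (in females) against Hand across samples. If your target is abundant in fat, confirm cardiac changes by HCR in situ.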